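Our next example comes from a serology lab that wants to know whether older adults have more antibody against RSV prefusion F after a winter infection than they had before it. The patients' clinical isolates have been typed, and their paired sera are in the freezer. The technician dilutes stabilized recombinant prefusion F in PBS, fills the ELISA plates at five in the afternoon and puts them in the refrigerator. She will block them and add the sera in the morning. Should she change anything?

She can keep her schedule. Refrigeration becomes a concern when the antigen is unfixed virus from an RSV clinical isolate. Many isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion signal in a day while total F stays unchanged. Such virions call for brief coating at 20 °C unless they are known to tolerate cold. Her wells, however, contain stabilized recombinant protein, and the patients' isolates never touch the plate. She should coat overnight at 4 °C and run her usual controls.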